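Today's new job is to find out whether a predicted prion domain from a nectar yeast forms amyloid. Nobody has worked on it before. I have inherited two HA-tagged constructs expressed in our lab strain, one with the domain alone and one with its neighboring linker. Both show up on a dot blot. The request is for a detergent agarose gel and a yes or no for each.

My instinct is to look for a smear that disappears on boiling, but that expectation comes from familiar prions. A new domain could make tougher material that only partly dissolves, or that cannot leave the well until heated. I would wrongly reject both.

So each construct gets two lanes and its own verdict. After a gentle spin (1,600 g, 10 minutes), I'll add buffer to 1% SDS and 50 mM DTT, boil half for 7 minutes and keep half at room temperature. The pairs go on 1.8% agarose with 0.1% SDS, and I'll transfer the wells too. I also need a soluble control and a familiar prion, which must collapse when boiled.

**A smear in either lane is a provisional yes, even if only the boiled lane has it.** Just monomer in both means nothing detected under these conditions. Two blanks mean troubleshooting.

Heat may break huge assemblies into pieces that can migrate, though that is unproven and the behavior is little studied. I'll follow any yes with thioflavin T staining and a hexanediol challenge in permeabilized cells.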